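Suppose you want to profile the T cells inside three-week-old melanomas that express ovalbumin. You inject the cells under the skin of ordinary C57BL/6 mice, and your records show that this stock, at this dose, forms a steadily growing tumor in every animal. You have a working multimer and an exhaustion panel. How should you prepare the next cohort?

A foreign antigen causes trouble when early CD8 responses reject grafts. In that case, one 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can secure take, with abundant CD8 cells bearing exhaustion markers by about three weeks. Because interrupting early immunity may compromise later immunotherapy, treatment studies then need undepleted treated controls and CD103 staining. But look at your records: every mouse grows a tumor. You have no losses to prevent. Inject your usual dose, leave immunity intact, and stain the tumors at three weeks.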